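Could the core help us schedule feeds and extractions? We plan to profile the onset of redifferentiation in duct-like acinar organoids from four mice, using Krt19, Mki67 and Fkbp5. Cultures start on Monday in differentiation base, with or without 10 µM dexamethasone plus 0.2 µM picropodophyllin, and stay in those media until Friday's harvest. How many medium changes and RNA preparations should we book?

Dosing until harvest while watching early markers made me check your calendar, since early signs can conceal a later failure. Kept beyond day 4, these drugs blunt the rise in Amylase and Cpa1, even as Krt19 and Mki67 fall reassuringly.

That requires exposure during the maturation phase, however. Monday to Friday is days 0–4, exactly when both drugs belong in the medium, so you need no washout or withdrawal arm.

Book feeds on Monday and Wednesday, with both drugs in the treated wells each time. Book twelve preparations: a Monday baseline, a Friday control and a Friday treated sample for each mouse.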